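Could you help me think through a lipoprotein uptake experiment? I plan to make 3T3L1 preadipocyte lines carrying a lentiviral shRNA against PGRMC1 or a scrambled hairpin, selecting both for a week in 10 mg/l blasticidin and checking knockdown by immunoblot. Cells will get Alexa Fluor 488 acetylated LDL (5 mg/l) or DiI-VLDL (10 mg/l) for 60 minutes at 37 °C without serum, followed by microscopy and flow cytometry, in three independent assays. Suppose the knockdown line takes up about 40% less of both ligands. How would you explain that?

Let's draw the two routes in. Acetylated LDL enters through scavenger receptors, while VLDL mainly uses the LDL receptor family. If both fall by 40%, we look for something they share, such as receptor delivery to the surface, internalisation or recycling. PGRMC1 is a membrane protein involved in receptor trafficking and sterol handling, so it fits.

Could selection have done this instead? Both lines get the same blasticidin treatment, and if we keep them as pools, a chance difference this large is unlikely. An off-target effect is harder to dismiss, because neither the scrambled hairpin nor the immunoblot tests for it. Still, it would have to hit shared uptake machinery or cell health substantially, which is possible but less likely than an effect of the protein we know is depleted. Microscopy and scatter should reveal obviously smaller or sicker cells.

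So our best explanation is that PGRMC1 supports uptake of both lipoproteins, probably through the surface availability or trafficking of their receptors. That doesn't establish direct binding or identify the step. We'd confirm the attribution with a hairpin-resistant rescue or second hairpin, then compare binding at 4 °C with uptake at 37 °C to separate fewer surface receptors from slower entry.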